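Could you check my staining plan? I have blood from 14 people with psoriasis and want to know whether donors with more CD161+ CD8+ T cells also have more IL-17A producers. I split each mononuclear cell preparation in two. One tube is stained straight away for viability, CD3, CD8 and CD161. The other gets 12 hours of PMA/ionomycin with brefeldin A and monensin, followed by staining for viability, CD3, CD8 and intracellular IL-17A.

Your plan can go ahead. PMA/ionomycin lowers surface CD161, apparently by internalization, so measuring it in stimulated cells calls for adding the antibody after permeabilization. Your CD161 count, however, comes from the tube stained straight away, and those cells never meet the stimulus.

Surface-stain that tube as usual, gate with a fluorescence-minus-one control, and divide CD161+ CD8+ T cells by all live CD8+ T cells. Calculate the IL-17A+ frequency from the second tube, then correlate the two frequencies across donors.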